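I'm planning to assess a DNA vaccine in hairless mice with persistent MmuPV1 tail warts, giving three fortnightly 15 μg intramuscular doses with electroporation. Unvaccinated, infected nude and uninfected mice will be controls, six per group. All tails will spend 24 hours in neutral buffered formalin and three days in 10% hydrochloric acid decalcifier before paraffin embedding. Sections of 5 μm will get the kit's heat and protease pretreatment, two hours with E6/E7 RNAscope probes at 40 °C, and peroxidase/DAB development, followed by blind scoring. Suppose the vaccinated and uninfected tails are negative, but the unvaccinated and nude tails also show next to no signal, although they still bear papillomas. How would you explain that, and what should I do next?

Let's work backwards from the nude mice. They cannot clear MmuPV1, and their papillomas should be rich in E6/E7 transcripts. If those are blank, we have a detection failure, and the clean uninfected tails only tell us that background is low.

Where could we lose the RNA? A day in buffered formalin, paraffin embedding and the kit's pretreatment are standard for RNAscope and unlikely to erase such an abundant target. Three days in 10% hydrochloric acid is quite different. Strong acid removes purines and fragments nucleic acids, destroying the adjacent binding sites that the paired probes need. That exposure can readily abolish the signal, including any from viral DNA, while leaving recognisable papillomas. Every tail receives it, so comparing groups cannot isolate it.

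A failed probe or detection reagent would look the same, but is less likely. We can check the reagents with the kit's control slide and the viral probe with an undecalcified wart.

Our best explanation is acid destruction of the target, so the vaccinated negatives say nothing about clearance, and altered pretreatment will not rescue those blocks. Before the study, we should remove the wart-bearing skin from the bone and skip decalcification, or use neutral EDTA for roughly two weeks. We can pilot both against HCl on pieces of an infected tail, running E6/E7, mouse Ppib and negative dapB probes. Loss of E6/E7 and Ppib only after HCl would confirm the cause. We should also freeze tissue for viral DNA and transcript qPCR.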